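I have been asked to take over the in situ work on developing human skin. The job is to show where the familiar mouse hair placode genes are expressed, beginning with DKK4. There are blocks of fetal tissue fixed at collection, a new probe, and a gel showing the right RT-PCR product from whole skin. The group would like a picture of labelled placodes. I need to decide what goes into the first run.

I should expect blank DKK4 staining. Uncultured human placodes have too little to see, and PCR can amplify mere traces. To make that blank meaningful, I'll locate placodes with EDAR and prove the probe on induced human skin. That means fresh explants on filters, about 20 hours at 37°C, in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside vehicle controls. If stimulated pieces stain and native placodes don't, I'll write "below detection". If neither stains, I'll troubleshoot. Published evidence is sparse, so my own controls matter.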